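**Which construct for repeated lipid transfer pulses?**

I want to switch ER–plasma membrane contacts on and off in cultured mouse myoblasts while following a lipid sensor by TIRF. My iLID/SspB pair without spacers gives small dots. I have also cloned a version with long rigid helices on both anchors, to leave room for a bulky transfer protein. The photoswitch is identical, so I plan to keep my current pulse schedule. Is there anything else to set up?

**Best answer**

Remeasure the rest interval first. Longer rigid spacers make contacts appear sooner, spread into islands, disperse more slowly and settle further above baseline. Sharing a photoswitch does not preserve recovery, so your next pulse could land on leftover contacts. The intuition that short tethers grip longer through higher local concentration also points the wrong way.

Give each construct one identical pulse at matched expression. Follow recovery with non-activating light for many minutes, continuing until the trace flattens. Segment the plasma membrane partner and measure contact area, since TIRF brightness also depends on gap width.

Fit A(t) = P + (A_peak − P)exp(−k_off·t), letting the plateau P float. The half-time is ln2/k_off, and the fraction left over is (P − A₀)/(A_peak − A₀), where A₀ is the prestimulus area. Pulse again only after confirming a return to A₀.

For cycling, take the shortest tether that admits your protein. Image that protein directly, because MAPPER labels even gaps that exclude other proteins. Evidence covers only a few rigid lengths, so measure how big the effect is in your myoblasts.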